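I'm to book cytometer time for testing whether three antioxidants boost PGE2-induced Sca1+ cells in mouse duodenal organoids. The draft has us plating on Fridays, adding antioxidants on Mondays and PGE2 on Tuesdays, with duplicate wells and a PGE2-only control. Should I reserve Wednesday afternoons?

That weekend means testing only undisturbed cultures, and an ability that needs provoking goes unseen in calm conditions. Dormant beetles that won't fly when tossed will fly off a wet tile, probably because they want to escape.

My provocation is plating, which switches YAP on for about 72 hours. By Monday, an antioxidant might have little left to sustain, and I'd wrongly cross it off.

That is probably why melatonin enhances PGE2 from Day 1 but not Day 3. Since PGE2 alone works on both schedules, my control would look fine regardless. I'll plate on Mondays, dose on Tuesdays, refresh with or without PGE2 on Wednesdays, and book Thursdays. Every run gets age-matched vehicle wells and 500 µM melatonin as a reference enhancer.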